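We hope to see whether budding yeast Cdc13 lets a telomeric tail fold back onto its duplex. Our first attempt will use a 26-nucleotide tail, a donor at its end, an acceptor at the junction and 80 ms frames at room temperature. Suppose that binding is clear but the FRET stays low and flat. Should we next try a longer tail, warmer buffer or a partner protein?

All three options change the sample while leaving you watching the same spot. A proximity reporter says little about encounters outside its short reach, so the event you want could already be happening unseen.

Your acceptor watches the junction, whereas the tip might land further along the duplex. You could end up abandoning conditions that work. Human POT1 shows larger excursions with an acceptor slightly inside, although that is only a reason to check Cdc13.

Move the acceptor first, because a quiet junction leaves looping elsewhere open. With the tail, donor and buffer unchanged, compare the original construct with acceptors about four and eight base pairs in. Establish bare and bound levels for each, then search hundreds of traces for brief spikes. If the tip does approach near those sites, at least one should show larger excursions.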